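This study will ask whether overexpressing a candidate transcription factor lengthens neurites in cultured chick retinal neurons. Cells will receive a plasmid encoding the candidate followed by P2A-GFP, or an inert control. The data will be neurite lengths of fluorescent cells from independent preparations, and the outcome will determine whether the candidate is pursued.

We will add an arm expressing the untagged candidate, marked by a separate reporter plasmid, with backbone and total DNA matched across arms. In rat cortical neurons, KLF6-2A-mCherry promotes less growth than untagged KLF6, for unknown reasons, and can appear inactive. Whether our candidate behaves similarly is not established, and fluorescence cannot tell us.

We will compare both forms with the control and directly with each other. If neither beats the control, we will check expression and the assay. We will retain the linked form only if it beats the control and matches the untagged form with adequate precision.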